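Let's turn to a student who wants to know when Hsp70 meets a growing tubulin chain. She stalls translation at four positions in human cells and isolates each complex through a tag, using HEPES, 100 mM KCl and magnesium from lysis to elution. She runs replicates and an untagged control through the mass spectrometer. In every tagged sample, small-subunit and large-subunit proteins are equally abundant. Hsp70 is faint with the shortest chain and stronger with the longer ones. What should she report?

Ordinarily, you calculate chaperone copies per ribosome and regard them as what survived purification. The weakness in that reasoning is that purification can sometimes add binding sites. A wash with high salt and arginine can take away the 40S, and Hsp70 appears able to hold ribosomal segments left exposed. That mechanism is an inference from slim evidence, but with stripped particles you would want crosslinks to locate the chaperone before interpreting its amount.

Now look at her preparation. It never left a mild buffer, and the two subunits are equally abundant. The interface has stayed covered, so she can go ahead with the standard analysis.

First, she takes the iBAQ value for each protein. That is its summed peptide intensity divided by its number of theoretically observable peptides, which gives a rough measure of molar amount.

Second, she averages those values over the large-subunit proteins in each sample. This average stands for one ribosome.

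Third, she divides the nascent chain's value by that average, remembering to count only peptides that the truncated construct can produce. An answer near one tells her that most ribosomes carry her chain.

Fourth, she checks that Hsp70 is enriched over the untagged control, as you would for any pull-down, and divides its value by the same ribosomal average. That is her occupancy.

Fifth, she plots occupancy against chain length, showing the spread between replicates. Remember that the tunnel hides roughly thirty to forty residues, so she subtracts those when asking how much tubulin is available for binding.

If the increase holds across replicates, she reports that Hsp70 association grows as tubulin emerges, consistent with cotranslational engagement. She should describe the copy numbers as approximate, and she can reasonably add that they may understate binding in the cell, because some chaperone lets go during even a gentle isolation.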